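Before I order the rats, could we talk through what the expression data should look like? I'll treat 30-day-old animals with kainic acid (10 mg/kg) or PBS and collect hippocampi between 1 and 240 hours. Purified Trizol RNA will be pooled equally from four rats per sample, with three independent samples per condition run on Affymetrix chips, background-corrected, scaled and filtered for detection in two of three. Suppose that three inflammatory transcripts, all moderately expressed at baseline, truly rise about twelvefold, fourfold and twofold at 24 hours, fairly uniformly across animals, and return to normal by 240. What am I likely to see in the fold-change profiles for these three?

Each probe set's signal rises roughly in proportion to its transcript over the middle of the range, flattening near background and saturation. Pooling equal amounts of RNA effectively averages the four rats. Could either step scramble your ranking? Pooling would mislead if one animal dominated the response, but yours respond fairly uniformly. Arrays do compress ratios, but these transcripts start at moderate levels, and each is compared with itself on the same probes, so affinity differences largely cancel. One gene would need far more compression than the next to close a threefold or even twofold gap, which is unlikely here.

So I'd expect three profiles raised at 24 hours in the correct order, all returning to about onefold relative to PBS by 240 hours. As rough estimates, you might read sevenfold to elevenfold, threefold to fourfold, and 1.5-fold to twofold. All three should pass your detection filter. The upper two should be obvious, while the smallest will probably be visible but less statistically secure with three pools per condition.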